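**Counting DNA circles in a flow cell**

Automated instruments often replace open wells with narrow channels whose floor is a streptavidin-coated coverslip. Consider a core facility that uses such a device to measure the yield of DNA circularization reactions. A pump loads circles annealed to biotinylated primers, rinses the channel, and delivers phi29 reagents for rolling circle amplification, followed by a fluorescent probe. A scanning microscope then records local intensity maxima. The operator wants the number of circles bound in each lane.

Maxima represent circles only when each product forms a single visible peak. In conventional buffer, products flatten along streptavidin glass into dim, lobed shapes that register several times or never. The amplification reagent should therefore contain 15% PEG 4000, or three volumes of 50% stock in every ten. Each bound circle then gives about one bright, round spot that stays compact through rinsing. Compaction oligonucleotides are much less effective. Since the optimum may vary between coatings, run lanes at 0, 10, 15 and 20%, and select by count, intensity and roundness.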